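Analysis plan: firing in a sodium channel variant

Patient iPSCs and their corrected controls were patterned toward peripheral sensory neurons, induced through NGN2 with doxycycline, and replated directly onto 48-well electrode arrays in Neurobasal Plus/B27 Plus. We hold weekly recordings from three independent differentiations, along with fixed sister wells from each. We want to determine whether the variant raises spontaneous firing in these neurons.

We will analyze all three differentiations as grown. Plating directly into Plus is a concern when forebrain neurons are wanted, because it shifts newly induced cells toward posterior fates while leaving them able to fire. Such cultures need a first week in Neurobasal with retinoid-free B27. Our target is sensory neurons, a posterior fate for which that delay is unnecessary, so the medium gives us no reason to repeat or exclude any culture.

Routine quality control will confirm PRPH, ISL1 and BRN3A staining in the sister wells. We will apply identical spike detection settings and well exclusion rules to both genotypes, with labels concealed.

For each well, mean firing rate will be the spike count on active electrodes divided by recording time and by the number of active electrodes. We will report that number separately. Genotypes will be compared at matched ages in a mixed model that accounts for differentiation and repeated recordings of each well. The genotype effect and its confidence interval will be interpreted as a sensory neuron result.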